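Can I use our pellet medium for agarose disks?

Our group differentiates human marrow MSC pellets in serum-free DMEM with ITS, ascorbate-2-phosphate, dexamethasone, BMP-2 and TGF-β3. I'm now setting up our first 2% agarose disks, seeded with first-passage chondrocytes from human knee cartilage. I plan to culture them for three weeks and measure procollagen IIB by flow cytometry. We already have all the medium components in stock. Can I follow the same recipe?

The cells going into your disks are chondrocytes, and that settles it. Pellet medium becomes a survival risk when marrow MSCs expanded without serum are dispersed in agarose. Those cells can die within about ten days, which is why they are given 5% defined expansion medium throughout induction. Chondrocytes survive in agarose with the ordinary ITS formulation, so you have no reason to add that supplement. Follow your existing recipe, feed on your normal schedule, and exclude dead cells with a fixable viability dye when you measure IIB.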